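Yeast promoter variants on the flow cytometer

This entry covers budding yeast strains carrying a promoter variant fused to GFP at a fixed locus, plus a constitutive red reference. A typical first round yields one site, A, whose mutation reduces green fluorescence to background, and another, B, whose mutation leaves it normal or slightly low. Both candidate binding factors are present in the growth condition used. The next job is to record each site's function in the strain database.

1. Build the strain with both sites mutated before recording either function. Site A may merely prevent repression from B, and the single mutants cannot distinguish this from activation.

2. Check the substitutions for overlap with other binding sites, because accidental damage could imitate a rescue.

3. Run wild type, both singles and the double in one session, using independent transformants. Subtract autofluorescence and divide green by red so that levels are comparable.

4. Calculate B mutant minus wild type, then double minus A mutant. Both are needed because a blocked repressor reveals itself only after its blocker is removed.

5. If only the second difference is clearly positive, record B as repressive and A as counter-repressive, possibly also activating. Restored fluorescence shows that the promoter can work without A. If both are positive, record ordinary repression opposing activation.

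6. If the double stays dark, record A as a plausible activator, since other repressors remain untested.

7. Enter these roles under the site names, because changing DNA does not identify the protein responsible.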